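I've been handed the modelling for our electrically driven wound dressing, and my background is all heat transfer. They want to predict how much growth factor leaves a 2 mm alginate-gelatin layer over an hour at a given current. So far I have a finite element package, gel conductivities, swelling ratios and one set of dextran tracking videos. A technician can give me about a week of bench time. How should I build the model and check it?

Treat it as 1D transient advection-diffusion, with concentration replacing temperature.

1. Calculate the field as current density over conductivity. Velocity is field times the sum of electro-osmotic and protein electrophoretic mobilities.
2. Extract apparent electro-osmotic mobility from dextran drift, assuming a neutral label, and a starting diffusivity from its spreading. Larger dextrans can run slower in gelatin but faster with anionic polymer added. That may not hold for your blend, so check with one near the growth factor's hydrodynamic size and use its values.
3. Use swollen dimensions, a perfect sink at the wound and a retardation factor, analogous to heat capacity. Binding may dominate, since many growth factors are cationic and stick to alginate.
4. Spend two bench days on growth factor partitioning, passive release and the dextran check, two fitting the protein's mobility at one current, and one testing a blind prediction at another.

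Run triplicates, sampling every ten minutes into buffer with 0.1% BSA for ELISA. Extract what remains in the gel to close the mass balance.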